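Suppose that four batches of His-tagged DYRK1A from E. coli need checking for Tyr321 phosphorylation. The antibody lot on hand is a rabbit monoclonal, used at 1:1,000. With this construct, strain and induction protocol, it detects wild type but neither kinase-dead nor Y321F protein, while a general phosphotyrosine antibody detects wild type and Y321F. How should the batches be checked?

Naming a residue from a band is risky when an enzyme modifies itself at several places, because an inactive control loses them all. The phospho-HIPK2 (Tyr361) antibody passes that control yet detects bacterial DYRK1A-Y321F, probably through other phosphotyrosines.

To mislead in this way, an antibody must bind those other sites. Ours ignores Y321F even though the mutant carries phosphotyrosine, so its specificity is established for this protein and expression system.

An ordinary blot is sufficient. Run the four batches beside kinase-dead protein, subtract that background, divide by the anti-His signal, and report the result as relative Tyr321 phosphorylation.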